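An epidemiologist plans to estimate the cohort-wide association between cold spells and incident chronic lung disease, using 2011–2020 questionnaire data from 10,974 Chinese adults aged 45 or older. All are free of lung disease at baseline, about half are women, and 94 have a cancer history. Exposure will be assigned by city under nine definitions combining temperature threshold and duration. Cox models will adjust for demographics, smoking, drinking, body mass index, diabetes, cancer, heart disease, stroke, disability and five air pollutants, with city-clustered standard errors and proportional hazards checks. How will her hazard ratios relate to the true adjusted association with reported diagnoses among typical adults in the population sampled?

A cohort-wide hazard ratio could be pulled upwards by a particularly susceptible subgroup, such as people with a cancer history. Adjusting for cancer handles their baseline risk but not a different response to cold. However, 94 of 10,974 is only 0.86%. Even if they supplied 2% of events and their cold spell hazard ratio were twice everyone else's, the pooled estimate would rise by roughly 1–2%, turning 1.20 into about 1.22. They also belong to the population being described, so their small contribution is appropriate.

Assigning exposure by city means that the independent information about cold depends heavily on the number of cities. This limits precision, which the clustered standard errors address. The nine definitions overlap, so agreement among them shows robustness to definition without amounting to nine separate confirmations.

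Her hazard ratios should therefore approximate the true adjusted association with reported diagnoses among typical adults in the population sampled, within sampling error and with no material distortion from the cancer subgroup. Estimates will vary somewhat across definitions, usually with wider intervals for the rarest spells. The analysis can proceed as planned for that associational question.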